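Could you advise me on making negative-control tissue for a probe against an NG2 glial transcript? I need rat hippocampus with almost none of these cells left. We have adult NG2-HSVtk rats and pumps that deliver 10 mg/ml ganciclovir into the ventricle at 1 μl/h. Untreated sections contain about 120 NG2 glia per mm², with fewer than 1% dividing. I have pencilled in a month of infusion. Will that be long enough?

Two days should suffice. Ganciclovir kills dividing cells, but their neighbors then divide to replace them, apparently quickly enough to expose virtually the entire population. The resting rate therefore badly underpredicts the loss.

Infuse continuously at your 240 μg daily dose and collect the infused side at 48 hours. Expect roughly 85% loss after one day and over 99% after two, leaving at most about 120 × 0.01, or one cell per mm². Labs report mixed results, so confirm depletion by counting NG2/Olig2 double-positive cells before testing your probe.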